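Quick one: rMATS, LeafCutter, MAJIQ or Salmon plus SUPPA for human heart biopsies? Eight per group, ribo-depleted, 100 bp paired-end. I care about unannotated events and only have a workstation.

I would use LeafCutter. It finds unannotated events directly from split reads, runs easily on a workstation and works well with eight per group. Because it ignores intronic coverage, it is also less troubled by the pre-mRNA in ribo-depleted libraries, provided you screen the junctions.

1. Align with STAR, pooling filtered first-pass junctions across all 16 samples for the second pass. Use --outSAMstrandField intronMotif. You need about 32 GB of RAM or a little more, so use a sparse index or HISAT2 if you have less.

2. Run EASTR on each BAM and compare the flagged fraction between groups. Both aligners can split unspliced reads between nearby similar repeats, so intron-rich libraries yield false novel junctions that can pass read thresholds. Then extract junctions with regtools, using an 8 base anchor, introns of 50 to 500,000 bases and the correct strand setting.

3. Cluster with a minimum of 50 reads per cluster. For testing, require about 20 reads in at least five samples per group.

4. Include only the main covariates, such as sex and batch or RNA integrity, since 16 samples cannot support many.

5. Shortlist clusters with an FDR below 0.05 and a change in PSI of at least 0.1, then inspect them in LeafViz, which labels unannotated junctions.

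MAJIQ is the better choice if you need intron retention, which LeafCutter misses, or more detail on complex events. It also runs on a workstation, and its HET mode suits variable patient samples, but check the licence. rMATS gives easily interpreted event types and makes a useful second opinion, though it needs --novelSS for new splice sites and handles complex events less well. Skip Salmon plus SUPPA here, because it only sees the transcripts you supply.

With heart biopsies, differences in cardiomyocyte, fibroblast and fat content can look like splicing regulation, so check cell-type markers and match the sampling site between groups. Mitochondrial reads can also eat into your depth, and you ideally want around 50 million usable pairs per sample. Before ordering primers, look up your best novel junctions in GTEx heart data to see whether they also occur in ordinary donors.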